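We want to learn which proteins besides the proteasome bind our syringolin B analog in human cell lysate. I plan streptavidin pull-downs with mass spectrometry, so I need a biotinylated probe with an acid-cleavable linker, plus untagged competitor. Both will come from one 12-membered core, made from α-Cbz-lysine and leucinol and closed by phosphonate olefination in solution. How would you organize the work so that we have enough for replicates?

Your precursor would reach ring closure with an unsubstituted lysine ε-amide, and both reagents depend on that one reaction. Such precursors close in only about 20–60% yield. A temporary 2,4-dimethoxybenzyl (Dmb) group on that nitrogen gives around 80–90% across several alkyl and benzylic side chains.

It may seem just as easy to put Dmb on leucinol, but that would place it on the amide neighbouring the aldehyde. The corresponding phenylalaninol compound fails to cyclize, which is reason enough not to stake your supply on that position.

1. Start by alkylating the lysine ε-amine. Use 1.2–1.3 equivalents of 2,4-dimethoxybenzaldehyde, 1.1 of acetic acid and a charge of NaBH₃CN that you select, in methanol overnight at 40 °C.
2. Introduce the phosphonate with 2 equivalents of diethylphosphonoacetyl imidazolide and 1 of Na₂CO₃ in aqueous dioxane.
3. Join the acid to 1.2 equivalents of leucinol, using 1.2 of PyAOP and 2.4 of diisopropylethylamine in dichloromethane.
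4. Make the aldehyde with 1.2 equivalents of Dess-Martin periodinane in dichloromethane. After 90 minutes, wash with thiosulfate/bicarbonate and dry.
5. Deliver it crude, over 2 hours, into THF containing 2.2 equivalents of Zn(OTf)₂, 1.2 of TMEDA and 4 of triethylamine. Aim for about 5 mM and leave it stirring overnight at room temperature.
6. Heat the lactam in 9:1 TFA/thioanisole at 50 °C for 4 hours to take off both Dmb and Cbz.
7. Only then attach the biotin linker, which would not survive that acid. Reserve some amine for the untagged side chain.

For profiling, compare probe alone, probe after excess competitor, and beads alone. Proteins whose enrichment falls with competition are your candidate binders. Work out how much those replicates require, and make a single batch of ε-Dmb core to cover both reagents.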